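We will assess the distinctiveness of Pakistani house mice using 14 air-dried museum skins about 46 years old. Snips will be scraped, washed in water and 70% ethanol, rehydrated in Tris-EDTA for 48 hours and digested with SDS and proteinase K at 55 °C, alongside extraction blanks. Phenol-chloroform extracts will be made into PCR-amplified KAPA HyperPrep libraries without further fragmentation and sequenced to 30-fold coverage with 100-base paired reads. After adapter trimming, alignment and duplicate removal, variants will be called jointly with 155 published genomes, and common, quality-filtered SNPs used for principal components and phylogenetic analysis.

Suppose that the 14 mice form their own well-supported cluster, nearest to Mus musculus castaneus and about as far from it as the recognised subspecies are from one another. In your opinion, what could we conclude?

Since only your Pakistani samples come from these old skins, the main thing to consider is whether their handling could create a cluster. Cytosine deamination makes C read as T, and digestion at 55 °C could add a little, while end repair can copy the damage onto the opposite strand. But after 46 dry years it should affect roughly a few percent of terminal cytosines at most, and far fewer internally. Standard KAPA HiFi amplification also copies uracil-containing templates poorly. To mimic subspecies divergence, errors would have to alter genotypes at many of the same sites across mice. Scattered damage will rarely do that with 30-fold coverage and common, filtered SNPs.

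The washes and long soak may lose DNA, and phenol-chloroform extraction will recover already short fragments. That can cost library complexity and favour reference alleles slightly, but the reference is essentially domesticus, so this would hardly produce a distant lineage beside castaneus.

I would conclude that these mice represent a real, distinct lineage, closest to castaneus among those sampled, with differentiation comparable to that between recognised subspecies. That makes them a credible candidate subspecies, although formal naming would also draw on geographic sampling and morphology. A transversion-only rerun is a cheap confirmation, and I expect the cluster to persist.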